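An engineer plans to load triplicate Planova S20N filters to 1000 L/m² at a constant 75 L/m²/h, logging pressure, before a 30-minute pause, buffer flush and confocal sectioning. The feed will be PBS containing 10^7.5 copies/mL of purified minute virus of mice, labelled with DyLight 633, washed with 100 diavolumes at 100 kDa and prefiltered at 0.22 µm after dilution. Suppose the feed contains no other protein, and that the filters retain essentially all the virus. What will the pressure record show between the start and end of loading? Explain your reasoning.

At constant flux, pressure follows viscosity and membrane resistance, so the question is whether the retained material can block an appreciable share of the flow paths. Loading 1000 L/m² at about 3 × 10^7 copies/mL delivers roughly 3 × 10^13 particles per square metre. A capsid about 25 nm across covers around 5 × 10^-16 m², so all of them laid in one plane would cover less than 2% of the membrane area. Their total mass is only about 0.3 mg/m². They are also captured through a finite depth of interconnected voids, where liquid can pass around an occupied site. Complete retention therefore adds very little resistance.

Genome copies could understate the load, because empty capsids aren't counted. A severalfold excess would still be a small burden for this depth structure, however. You would probably need tens of times more material to see a clear rise, which is unlikely in a purified preparation.

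Labelling could also introduce aggregates or leave free dye. The 100 diavolumes should remove essentially all unbound dye, and the prefilter removes large aggregates. Smaller clusters can pass 0.22 µm, but they come from the same tiny mass of virus, and there is no product protein to build a fouling layer.

You should see the pressure settle quickly at the value for clean PBS at 75 L/m²/h and then stay essentially flat over the roughly 13.3 hours of loading, with at most a few percent of drift in all three filters. Small fluctuations may follow room temperature, since viscosity changes by about 2% per degree. The pressure will drop when the pump stops for the pause, after loading has ended. A bright band of retained virus in the confocal sections would be fully consistent with this flat record.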